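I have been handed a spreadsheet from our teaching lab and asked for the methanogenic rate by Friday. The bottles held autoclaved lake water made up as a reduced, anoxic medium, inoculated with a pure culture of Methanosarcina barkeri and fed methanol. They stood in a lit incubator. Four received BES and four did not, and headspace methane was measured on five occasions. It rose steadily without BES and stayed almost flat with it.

My first thought is to subtract the BES rate from the control rate, but lake water and lamps make me pause. In oxygenated, illuminated water with its natural community, BES can stimulate methane production, possibly through photosynthetic bacteria. That extra methane can mask inhibition, and I would then need independent evidence, such as mcrA transcripts, to say what methanogens were doing.

Could that happen here? The water was autoclaved, the medium is anoxic, and the only living organism is a known methanogen. There is no other community for BES to stimulate, so the lamps do not matter. The ordinary calculation is appropriate.

I will convert the readings to total methane per bottle, allowing for dissolved gas and the gas withdrawn at each sampling. Then I will fit each bottle's slope over the linear interval and subtract the treated mean from the untreated mean. The nearly flat BES series tells me that inhibition was close to complete. I will send that difference as the methanogenic rate, with a confidence interval based on the replicate bottles.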